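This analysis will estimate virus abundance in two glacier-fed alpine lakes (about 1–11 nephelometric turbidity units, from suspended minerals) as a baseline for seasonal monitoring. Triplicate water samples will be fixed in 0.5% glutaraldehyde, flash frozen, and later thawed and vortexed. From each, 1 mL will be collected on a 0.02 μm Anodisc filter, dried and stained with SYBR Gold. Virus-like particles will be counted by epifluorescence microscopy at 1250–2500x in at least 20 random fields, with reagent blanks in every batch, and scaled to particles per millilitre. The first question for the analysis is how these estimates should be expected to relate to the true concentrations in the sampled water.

My first thought is the rock flour, since everything suspended in that millilitre lands on the filter with the viruses. Could it bury them? As a rough estimate, 11 turbidity units means 10 to 20 mg of mineral per litre, or 10 to 20 µg per filter. With grains around a micrometre thick, that covers roughly 4 to 8 square millimetres of a filtration area of 200 to 300. A few percent coverage in the cloudiest sample is far short of what would hide half the viruses, even allowing for thinner flakes.

Adsorption could make that worse by concentrating viruses on the grains. But both surfaces are generally negatively charged, and dilute meltwater does little to screen the repulsion. There is also no prefiltration or centrifugation to discard attached viruses, and vortexing resuspends settled material. Some will be hidden beneath grains or merged into clumps, but I have no reason to expect the severe interference that comes with sediment slurries.

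Then I ask how faithfully a dot represents a virus. Small RNA and single-stranded DNA viruses can be too dim to count, while DNA-containing vesicles, tiny cells or an occasional fluorescent grain can be included. Reagent blanks won't reveal those sample-derived errors. Still, grains usually differ in shape or colour from sharp green pinpoints, and the rest are the ordinary limits of counting virus-like particles. Prompt glutaraldehyde fixation and flash freezing, with storage at −80 °C, should preserve most of the countable ones.

I would therefore expect the estimates to approximate the true concentrations reasonably well, probably somewhat low and mainly representing double-stranded DNA viruses. At 1 to 11 turbidity units, minerals should add only a small bias. Reported as virus-like particles per millilitre, with turbidity recorded alongside, the counts are a suitable seasonal baseline.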